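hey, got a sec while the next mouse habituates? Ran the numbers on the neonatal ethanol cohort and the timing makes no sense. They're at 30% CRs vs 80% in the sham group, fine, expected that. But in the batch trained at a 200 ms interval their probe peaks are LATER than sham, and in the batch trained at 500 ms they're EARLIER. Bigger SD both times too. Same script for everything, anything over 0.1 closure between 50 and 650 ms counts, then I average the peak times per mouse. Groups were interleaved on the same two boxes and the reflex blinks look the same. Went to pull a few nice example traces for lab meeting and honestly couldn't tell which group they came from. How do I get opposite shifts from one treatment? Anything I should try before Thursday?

Your 0.1 threshold is probably letting in small lid movements that aren't CRs. Randomly timed events in a 50 to 650 ms window average about 350 ms, so they pull the mean later in the 200 ms batch and earlier in the 500 ms batch, inflating the SD in both. With fewer real CRs, the ethanol mice get pulled harder. If a third of their scored events were random, perfectly timed CRs would give you means of 250 and 450 ms. That would also explain why the nice examples look alike.

The other candidates are small, real CRs whose peaks get lost in noise, and a true loss of timing precision. Before Thursday, I'd try these in order:

- Plot amplitude against peak time, plus single-trial peak histograms by group and interval, as a fraction of all probe trials. Contamination predicts a smaller bump in the same place on a similar flat floor of mostly small events. A real deficit shifts or widens the bump itself.
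- Run the same script on 600 ms of cue-free recording. If it finds events on 10% of those stretches, up to about a third of your 30% could be background. If your baselines are too short, first-session probes are a rough substitute.
- Rescore blind to group, dropping trials with moving baselines or grooming. To compare similar-sized responses, fit single trials in each batch with `peak_time ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, checking that the groups overlap in amplitude. Show the unadjusted result too, since adjustment can hide a real effect. Try thresholds of 0.2 and 0.3, and see whether the shifts and SDs shrink.
- Replace sham probe trials with cue-free stretches until they score 30%, then recompute the timing. Reproducing both shifts would make a great lab meeting slide.
- Average all probe traces within each mouse, without a threshold, and find that peak. Random blinks mostly flatten out, so this is also your fallback for mice with few CRs.

Don't narrow the window around the puff time, since that builds good timing into the result. If you only have an hour, do the first two. I'd present the reduced CR rate as the finding and call timing unresolved unless the shifts survive.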